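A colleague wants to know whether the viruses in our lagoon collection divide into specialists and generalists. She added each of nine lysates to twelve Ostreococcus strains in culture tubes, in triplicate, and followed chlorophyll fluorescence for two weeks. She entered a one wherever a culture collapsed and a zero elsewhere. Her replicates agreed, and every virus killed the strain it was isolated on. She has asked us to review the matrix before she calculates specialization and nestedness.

Whether a virus visibly lyses an algal strain depends partly on the assay format. A strain that stays green in liquid may clear in soft agarose, and occasionally the reverse happens. On less susceptible hosts, tubes may miss something like half of what plates detect, so some of her specialists could have much broader ranges. Triplicates share the same blind spot, and a highly susceptible isolation host tends to lyse either way.

She should rebuild the matrix before analysing it.

1. Run every pair both in liquid and on plates, sharing lysates, starter cultures, light and temperature. This matters most. Include any reference viruses, since published patterns may no longer hold.
2. Embed exponentially growing cells in medium with 0.15% agarose and spot 3 µl of lysate in duplicate. At seven days, score clearing as strong, small or turbid, or absent.
3. Start tubes at about 10^6 cells and 10^7 virus particles per ml. Follow infected fluorescence divided by control fluorescence for about fifteen days, examining the whole curve for slow lysis or regrowth.
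4. Count particles in all cultures and calculate ln(final concentration / initial concentration), because virus can accumulate without collapse. Confirm increases by titration on the isolation host against a cell-free control.
5. Repeat disagreements with a dilution series. Discrete plaques at high dilution indicate propagation, whereas concentrated lysate might clear a spot without replicating.
6. Keep separate matrices for plate lysis, liquid lysis and virus production. Label reproducible disagreements "assay-dependent" and double negatives "no detected lysis".

She can then calculate her indices for each format and see which conclusions survive. She cannot simply scale up her present counts, because the evidence for the effect's size is narrow and its cause is unresolved. Any strain that will not grow in agarose needs several doses in liquid, with conclusions restricted to liquid.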